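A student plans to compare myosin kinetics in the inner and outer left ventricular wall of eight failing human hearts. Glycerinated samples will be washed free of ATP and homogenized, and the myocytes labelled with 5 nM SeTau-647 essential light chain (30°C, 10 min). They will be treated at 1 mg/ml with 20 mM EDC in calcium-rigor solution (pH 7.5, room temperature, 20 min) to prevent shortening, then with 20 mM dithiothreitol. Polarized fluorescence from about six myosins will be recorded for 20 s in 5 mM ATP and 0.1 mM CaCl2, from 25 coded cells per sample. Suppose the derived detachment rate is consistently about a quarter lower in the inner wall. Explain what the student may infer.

The comparison is made within each heart, so differences between patients in age, medication and disease largely cancel. The 25 cells improve each sample's estimate, but the test should use eight paired values. Coding guards against biased cell selection.

EDC deserves a thought, because it joins carboxyl groups to amines and, in rigor, tethers some myosin heads to actin. This can shift the measured rates away from those of untreated muscle. To create a regional difference, however, it would have to act differently on the two layers, in the same direction across the hearts. Both contain predominantly β-myosin, both are put into rigor, and both receive a large excess of reagent at the same protein concentration for the same time. Homogenization also removes differences in penetration through the tissue. Cross-linking is therefore an unlikely source of a consistent 25% gap, although the absolute rates belong to this preparation.

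At 5 mM ATP with activating calcium, a detachment rate one quarter lower corresponds to an attached lifetime about one third longer, since 1/0.75 is 1.33.

The student may infer that, in these failing hearts and under these assay conditions, inner-wall myosin detaches from actin more slowly than outer-wall myosin, indicating a transmural difference in cross-bridge kinetics.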